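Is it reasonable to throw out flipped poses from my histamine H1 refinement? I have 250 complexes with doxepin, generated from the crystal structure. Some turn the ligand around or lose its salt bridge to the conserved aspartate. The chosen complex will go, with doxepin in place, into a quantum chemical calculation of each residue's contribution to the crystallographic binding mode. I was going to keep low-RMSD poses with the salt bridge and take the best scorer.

Yes, go ahead. Filtering on pose causes trouble when the pocket will be emptied and used to screen other compounds, because an oddly placed ligand can shape a useful cavity. That calls for benchmarking models with diverse contacts.

Your calculation keeps doxepin in place and asks about its observed binding mode, so matching the crystal is exactly the right criterion. Superpose the receptors, apply a conventional heavy-atom ligand RMSD limit of 2 Å or tighter, and require the salt bridge. Take the best-scoring survivor after checking protonation, clashes and side-chain agreement with the crystal.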